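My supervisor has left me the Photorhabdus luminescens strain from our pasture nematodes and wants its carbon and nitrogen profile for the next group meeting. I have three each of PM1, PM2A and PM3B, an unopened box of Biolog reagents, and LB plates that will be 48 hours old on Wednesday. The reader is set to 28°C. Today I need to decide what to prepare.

I should make ammonium-free M9 and use it in place of IF-0a. That standard fluid is reported to impair Photorhabdus respiration and growth, which could leave all nine plates misleadingly pale.

I'll need sterile 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, containing 1× Dye Mix A. I can't count on inorganic nitrogen, which tested strains couldn't use, so 0.05% w/v Casamino Acids goes into the carbon mix. PM3B gets 20 mM D-mannose instead, and glutamine will be my positive control.

With only one laboratory's evidence behind this, I want a pilot first. I'll vary just the base fluid, holding cells, dye and both supplements constant, and look for fainter color in IF-0a.

Then I'll bring fresh 48-hour colonies to 85% transmittance in each mix, dilute another hundredfold, and pipette 100 µL per well. After two days of readings at 15-minute intervals, I'll report respiration wherever all three curves stay above their negative controls.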